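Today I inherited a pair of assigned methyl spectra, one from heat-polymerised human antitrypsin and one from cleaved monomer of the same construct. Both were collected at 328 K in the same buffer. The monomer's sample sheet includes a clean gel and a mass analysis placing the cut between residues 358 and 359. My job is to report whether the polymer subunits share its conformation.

Could the reference itself introduce differences? That happens when Glu-C cuts at P5–P4, shortening the inserted strand by four residues and moving methyl peaks around the foot of sheet A. I would then remake it with chymotrypsin. Here, though, the 358–359 bond is P1–P1′, so the strand is already complete and no new digest is needed.

I will overlay the existing spectra, compute Δδ = √[ΔδH² + (ΔδC/4)²], and colour the structure accordingly. Small values throughout will mean a shared conformation, and any clear cluster will deserve attention as a feature of the polymer.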